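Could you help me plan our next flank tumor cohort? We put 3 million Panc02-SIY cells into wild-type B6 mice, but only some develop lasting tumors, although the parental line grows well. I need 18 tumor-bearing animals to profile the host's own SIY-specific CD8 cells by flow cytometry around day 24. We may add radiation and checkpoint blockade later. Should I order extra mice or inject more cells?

Either choice leaves early CD8 rejection in place. I would suspend that response briefly, which can give you tumors in the entire cohort.

1. Keep your inoculum, and give 200 µg of anti-CD8 clone 2.43 intraperitoneally on day 0 only. Eighteen mice require 3.6 mg plus excess.
2. Bleed after a few days and then weekly, staining with an antibody that 2.43 does not block.
3. Harvest on day 24 if CD8 cells have returned. Despite the early depletion, expect a rich endogenous infiltrate bearing exhaustion markers by roughly three weeks.
4. Stain with SIY multimer, PD-1, CD39, LAG-3 and TIGIT, and test function by peptide-stimulated interferon gamma.
5. When you add therapy, treat undepleted mice too, and compare CD103 on multimer-positive cells.

That last step matters because a short interruption of immunity at implantation can abolish later cures from radiation plus anti-CTLA4. Whether this happens when treatment begins three weeks after anti-CD8 has not been tested. Support for the protocol is narrow, so pilot it beside isotype-treated mice, comparing take, growth and infiltration.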